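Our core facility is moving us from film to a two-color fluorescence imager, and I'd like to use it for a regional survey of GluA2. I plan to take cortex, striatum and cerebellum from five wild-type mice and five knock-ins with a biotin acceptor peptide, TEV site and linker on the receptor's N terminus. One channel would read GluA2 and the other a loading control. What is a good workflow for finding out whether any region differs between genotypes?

The most important step comes before the imager: remove the tag with TEV. In brain lysates, this tagged GluA2 spreads into a smeared doublet and yields less signal than wild type. Once cleaved, it forms one band at the wild-type level. Don't count on a better detector to correct that. The peptide itself or a modification on it might be responsible, but cleavage restores the signal in either case.

1. Use a GluA2 antibody whose epitope remains on the receptor after cutting.
2. Homogenize each region from each mouse separately. Leave out SDS and iodoacetamide and don't heat, or the protease will be inactivated.
3. Make two aliquots of every lysate, including the wild types. Add TEV to one and vehicle to the other, and incubate for 1 hour at 30°C. One part TEV per fifty parts protein by mass, at pH 8 with 1 mM DTT, is a generic starting point that you should pilot.
4. Denature, then run both genotypes and both treatments for a region together. Establish the linear range for each channel.
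5. Inspect the digest. You need a single band near wild-type size, loss of anti-tag signal on a companion blot, and no change in wild type. Correct any failure before going on.
6. Draw boxes around the full band region, including any smear, and divide by the loading signal.
7. For each region, calculate cleaved and vehicle knock-in/wild-type ratios with confidence intervals, using mice as replicates.

A shift between those ratios beyond replicate scatter shows that the tag distorts the measurement, though it won't tell you how. If a region stays low after cleavage, the loss may be real. Follow it up by immunostaining with 15F1, which works in this line without cleavage. Save undigested material for questions about the tag itself, and build your regional comparison from the cleaved lanes.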